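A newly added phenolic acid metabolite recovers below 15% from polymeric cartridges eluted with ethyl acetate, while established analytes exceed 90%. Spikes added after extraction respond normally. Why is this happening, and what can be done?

Most likely the metabolite is still on the cartridge, so check which polymer you are using. After an acidic wash and ethyl acetate elution, Oasis HLB can lose some phenolic acids almost completely while most analytes recover fully. The cause is uncertain, but hydrogen bonding to its pyrrolidone groups may hold them too tightly. Some polymers also carry basic sites that hold acids ionically, even when sold as general-purpose phases.

Compare a different chemistry, such as Bond Elut Plexa, in triplicate with the whole panel, since polar neutrals can fare much worse on it. To keep your cartridge, try eluting with two 1 mL portions of methanol containing 2% formic acid for a 60 mg bed, allowing a minute's soak. Adding this after the existing elution preserves recovery of your established analytes.

The next possibility is breakthrough during loading or washing, since a small, ionised acid is poorly retained by a reversed-phase sorbent. Acidify the sample to about pH 2 to 3, keep the wash acidic, and limit it to 5% methanol. Less likely is loss during evaporation, particularly if the compound is an easily oxidised catechol. For that, dry under nitrogen at 30 to 35 °C, stop just short of dryness, and consider adding ascorbic acid. If your normal post-extraction spikes went in before evaporation, this is already excluded.

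One experiment should separate these causes. Extract a spiked sample and collect the load effluent, wash, ethyl acetate eluate and a further acidic methanol eluate separately. Alongside it, spike a blank eluate before evaporation. Analyte in the load or wash means breakthrough, analyte in the methanol means incomplete elution, and a low evaporation control points to drying or reconstitution. If the control is fine and the compound is still missing, strip the cartridge with 5% ammonium hydroxide in methanol, collecting into acid because some phenolics degrade in base.

If recovery remains poor, bypass the cartridge by extracting the acidified, salt-saturated sample twice with ethyl acetate. Recheck ion suppression and recovery for the whole panel after any change, especially as methanol releases more matrix. Give the metabolite its own labelled internal standard if possible, since the established analytes clearly do not track it.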